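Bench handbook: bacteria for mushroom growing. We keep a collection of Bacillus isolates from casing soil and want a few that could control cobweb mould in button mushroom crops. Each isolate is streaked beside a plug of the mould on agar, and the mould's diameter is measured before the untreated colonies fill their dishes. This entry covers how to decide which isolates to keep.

1. Use at least two mould strains, because killing can be strain-specific.
2. Include mould-only plates and a non-antagonistic bacterium, since even inactive neighbours reduce growth.
3. After measuring, move equal mould plugs from every plate to fresh agar, avoiding bacteria. Small colonies may recover, while large ones may be dead.
4. Once controls regrow well, calculate 100 × treated regrowth/mould-only regrowth, excluding the plug. Zero suggests killing, unless bacteria came along.
5. Favour isolates that sharply cut one strain's regrowth and inhibit the others beyond the inactive neighbour, so both effects count.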